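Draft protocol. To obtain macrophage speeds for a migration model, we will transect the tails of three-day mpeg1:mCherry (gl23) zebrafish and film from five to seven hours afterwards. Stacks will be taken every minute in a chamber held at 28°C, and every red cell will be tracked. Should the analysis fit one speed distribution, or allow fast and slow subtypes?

Comments. Temperature drift is the usual objection to speed measurements, but your chamber deals with that.

Notice instead that one colour qualifies a cell for tracking. When a marker extends to another lineage, the intended cells acquire that lineage's habits on paper. Thus macrophages in chilled mouse brown fat seem to divide briskly, probably because dividing dendritic cells share their marker.

Your borrowed habit would be speed. This reporter also labels some neutrophils, which move faster and straighter, so they would raise the mean and could masquerade as a fast subtype.

Red cells therefore outnumber true macrophages. With mpx:GFP (i114), expect around 14% of labelled wound cells to be double-positive at six hours, though colour-swapped lines give around 2%. Before fitting anything:

1. Cross to i114 and select larvae with both reporters.
2. Film both channels, checking bleed-through in single-transgenic siblings.
3. Label tracks as neutrophils when both colours fill the cell uniformly.
4. Test for subtypes among the remaining red tracks, including cells with only green inclusions.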